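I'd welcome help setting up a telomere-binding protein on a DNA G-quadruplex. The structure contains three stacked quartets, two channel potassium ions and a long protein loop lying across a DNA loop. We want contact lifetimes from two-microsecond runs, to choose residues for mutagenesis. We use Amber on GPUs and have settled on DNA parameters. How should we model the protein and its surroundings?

You are asking how long exposed polar contacts survive while solvent continually offers them other partners. A small bias toward those partners may accumulate into lost structure over a long run. In your system, the two loops could separate too readily, making important residues look dispensable and keeping them off your mutagenesis list.

I can only suspect this for a quadruplex, since the warning comes from RNA-protein complexes. There, inexpensive polarizable O3P water combined with ff19SB/OL3 can disorganize the protein within hundreds of nanoseconds, with loops, termini and metal sites especially vulnerable. The cause is probably a poor balance between protein-water and protein-protein attraction. Fixed-charge OPC holds some complexes together for 500 ns, yet can disrupt intricate RNA folds later, and there is limited evidence of interface loss too. Your runs reach well into that period.

I would prepare ff19SB in OPC and ff14SB in SPC/E, keeping the DNA parameters identical and matching the ions to each water. Use at least 10 Å padding and 0.15 M KCl. Equilibrate with restraints on all solute atoms, then heavy atoms, then backbone, then none. Start with four 500 ns replicas apiece, and follow interface contacts, quartet hydrogen bonds and potassium positions through every extension. Look at any newly mobile region before crediting it as sampling. SPC/E may give a tighter interface without being more accurate, so give priority to residues whose contacts persist in both models, and treat disagreements as unresolved.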